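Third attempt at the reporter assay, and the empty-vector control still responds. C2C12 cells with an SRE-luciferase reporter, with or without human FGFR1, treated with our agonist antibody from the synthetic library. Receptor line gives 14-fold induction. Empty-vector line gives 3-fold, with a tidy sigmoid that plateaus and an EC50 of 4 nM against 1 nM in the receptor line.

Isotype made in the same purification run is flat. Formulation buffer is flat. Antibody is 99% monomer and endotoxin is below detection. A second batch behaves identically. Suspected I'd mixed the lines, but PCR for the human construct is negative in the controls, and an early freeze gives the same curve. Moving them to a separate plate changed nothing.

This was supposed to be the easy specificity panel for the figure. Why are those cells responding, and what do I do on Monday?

Your antibody is most likely activating endogenous mouse FGFR1. C2C12 cells express it, its extracellular domain is very similar to human, and a synthetic library has no immune tolerance to remove cross-reactive binders. A smaller, saturable response with a modest EC50 shift fits lower receptor numbers, and your controls have already dealt with the obvious artefacts.

On Monday, repeat the curve in both lines with about 100 nM PD173074, added an hour beforehand. Include FGF2 to confirm inhibition and serum to show that the reporter still works. Also preincubate 10 nM antibody with a 20-fold excess of mouse FGFR1c ectodomain, and check direct binding by ELISA. Inhibition shows FGFR dependence, while binding and competition show mouse cross-reactivity.

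Start mouse Fgfr1 siRNA the same day, with a non-targeting control, and assay at 48 to 72 hours. That is the deciding experiment, because the inhibitor also hits other FGFRs. If the response survives good knockdown, test binding to the other family members, particularly FGFR4.

For the figure, use Fgfr1 knockout C2C12 with and without human FGFR1. Alternatively, Ba/F3 cells transfected with individual FGFRs give a clean specificity panel with a proliferation readout, and L6 cells offer low FGFR background if you want myoblasts. Keep your current data, since confirmed activity on mouse FGFR1 could let you use this antibody in mice without a surrogate.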